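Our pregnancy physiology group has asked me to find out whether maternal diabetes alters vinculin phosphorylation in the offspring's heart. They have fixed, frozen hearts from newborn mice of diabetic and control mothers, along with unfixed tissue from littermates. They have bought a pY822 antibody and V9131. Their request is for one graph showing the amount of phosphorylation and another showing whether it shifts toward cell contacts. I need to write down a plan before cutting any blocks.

My biggest decision is which pixels to measure. In normal newborn mouse heart, pY822 is chiefly scattered through the cytoplasm as puncta that V9131 does not detect. The suggested cause, a conformation that buries the epitope, remains unproven. If I measured only where V9131 stains, I could miss a large change in the main pool, or mistake movement toward junctions for an overall rise.

First, I will build my regions from other proteins. Alpha-actinin will identify the full myocyte area, and N-cadherin will separate contacts from interiors. I will match ages closely, since the signal fades over the first two postnatal weeks, and add uninjured adult heart as a dim reference.

Second, I will collect single confocal planes at high magnification with identical settings, keeping whole cells in view. I will display each channel, the merge, and enlargements running from border to interior.

Third, I need evidence of specificity that owes nothing to colocalization. I will request newborn Y822F sections, in which true puncta should be absent. Failing that, I will use phosphatase and an independent pY822 antibody, and acknowledge that they prove less. My negative controls will set the thresholds.

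Fourth, I will make the graphs. Amount will be mean pY822 minus background over all the myocyte area. Position will be the corrected junctional mean divided by the corrected cytoplasmic mean. Junctional signal has been reported in neonatal hearts with raised non-muscle myosin contractility, so I should leave the diabetic group's pattern open. Dividing by V9131 pixel by pixel would not tell me the proportion phosphorylated.

Last, I will run the unfixed tissue on denaturing blots and see whether the phospho-to-total band ratio moves in the same direction as the staining. Because the mothers carry the condition, I will use litters as my replicates.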